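Staining for the protein LC3 is meant to show whether a drug stimulates autophagy, the cell's recycling system. Yet autophagy consumes LC3 too. Where recycling is already fast, an effective drug can dim the stain, so a trusted batch is needed to establish which direction means success.

An acetyl tag on fresh histones is meant to reveal their arrival at repaired DNA. In yeast it can stay flat during deposition, probably because enzymes promptly remove it. Both signals are remainders, left after supply and removal have each acted.

Exercise.

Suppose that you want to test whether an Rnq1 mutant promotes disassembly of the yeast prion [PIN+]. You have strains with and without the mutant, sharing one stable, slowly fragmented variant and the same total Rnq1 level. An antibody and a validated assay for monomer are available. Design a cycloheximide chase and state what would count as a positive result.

Solution. Monomeric Rnq1 is also a remainder. Release supplies it, as deposition supplies the tag, and aggregate ends remove it without needing translation. In weak variants of the Sup35 prion, this capture makes the soluble pool fall, and enhanced disassembly may only cancel the fall. Suspect the same false negative for Rnq1, but measure its own baseline.

Pilot the wild type, starting with about 100 minutes. Then chase at least five cultures per strain, with and without 3 mM guanidine hydrochloride. Unlike a block on LC3 destruction, this targets supply, by inhibiting the disaggregase Hsp104. Confirm on semi-denaturing agarose gels that it leaves Rnq1 polymers larger. Calculate monomer after divided by monomer before. If wild type declines, count the mutant as positive when its ratio is significantly higher, even without exceeding 1, and guanidine significantly lowers it, reinstating the decline.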